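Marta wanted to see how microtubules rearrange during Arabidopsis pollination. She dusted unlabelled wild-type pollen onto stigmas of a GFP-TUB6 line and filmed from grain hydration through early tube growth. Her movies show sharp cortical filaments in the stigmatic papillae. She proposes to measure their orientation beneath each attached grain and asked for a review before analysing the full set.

Marta should proceed. Tagged tubulin misleads when the microtubules of interest are inside Arabidopsis pollen grains, where it stays mostly diffuse and a moderately expressed, LAT52-driven MAP4 microtubule-binding domain with an N-terminal tag is the better reporter. Her label is in papillae, which are somatic cells, and it already resolves their filaments. She can measure angles relative to each papilla's long axis and compare them with unpollinated cells. Experience with markers varies among labs, so she should check that filaments remain clear throughout the frames she scores.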